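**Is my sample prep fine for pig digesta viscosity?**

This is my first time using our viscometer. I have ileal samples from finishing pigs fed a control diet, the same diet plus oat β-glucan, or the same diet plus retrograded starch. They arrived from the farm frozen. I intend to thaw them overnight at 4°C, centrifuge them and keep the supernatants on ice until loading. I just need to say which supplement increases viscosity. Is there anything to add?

Yes, add a heated measurement, or you risk a false negative for the oats. Once digesta has been frozen, β-glucan can contribute next to nothing to the reading, probably because it has clumped. Keeping it on ice won't undo that.

After thawing, mixing and spinning (12,000 × g, 10 minutes), split every supernatant. Put one half in a screw-cap tube at 80°C for 10 minutes, then mix and cool it. Measure both halves with the temperature and shear rate unchanged, and publish both numbers. Check your cone's range, because the oat samples could jump tenfold to over a hundredfold.

Do this for all three diets. Even controls will read around double, so a rise alone proves little. Each supplement's effect is its heated value minus the heated control value.

Don't count on heat uncovering anything for retrograded starch. Even for β-glucan the evidence is slim, but you can test a heated, cooled aliquot with lichenase: thinning toward control implicates β-glucan. Also, you're measuring thickening that can be recovered after storage. For physiological numbers, use fresh, unheated digesta.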